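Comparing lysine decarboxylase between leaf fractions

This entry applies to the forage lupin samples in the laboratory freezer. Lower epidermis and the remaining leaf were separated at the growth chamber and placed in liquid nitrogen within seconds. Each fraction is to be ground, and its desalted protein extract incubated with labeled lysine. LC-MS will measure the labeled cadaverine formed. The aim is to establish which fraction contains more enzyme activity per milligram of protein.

Product measured after labeling represents synthesis only to the extent that it has neither entered nor left the sample. Living lupin peels violate this condition when kept in medium, losing almost all their alkaloids over a few hours. Experiments on living tissue therefore call for petiole feeding of the whole leaf, with peeling left until harvest.

These samples were frozen as soon as they were separated, and the reaction takes place in an extract. No living peel spends time in medium, so use the ordinary assay on each fraction.

1. Take paired fractions from at least three plants. Pairing keeps variation between plants from obscuring differences between tissues.
2. Grind them frozen and extract in the same cold buffer. Identical handling helps preserve their relative activities.
3. Desalt the extracts and measure protein. Desalting removes native lysine, which would otherwise dilute the label unequally.
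4. Add the same concentrations of labeled lysine and pyridoxal phosphate to every tube, at the same pH and temperature. Each extract then has equal access to substrate and cofactor.
5. Include boiled extracts and tubes without substrate. These reveal nonenzymatic product and interfering peaks.
6. Stop aliquots at several times, including zero, and test two extract concentrations. A valid rate requires product to increase in proportion to both time and protein.
7. Quantify labeled cadaverine with a calibration curve and an internal standard. The standard corrects for differences in recovery and instrument response.
8. Calculate specific activity as blank-corrected product / (reaction time × protein mass), and compare the fractions within each plant. This accounts for their different protein yields.

Report the values as extractable activity in lower epidermis and in the remaining leaf. Do not call the latter mesophyll, because it still contains veins and upper epidermis. The values describe enzyme capacity, which is what was requested, while the rate in a living leaf also depends on substrate supply.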